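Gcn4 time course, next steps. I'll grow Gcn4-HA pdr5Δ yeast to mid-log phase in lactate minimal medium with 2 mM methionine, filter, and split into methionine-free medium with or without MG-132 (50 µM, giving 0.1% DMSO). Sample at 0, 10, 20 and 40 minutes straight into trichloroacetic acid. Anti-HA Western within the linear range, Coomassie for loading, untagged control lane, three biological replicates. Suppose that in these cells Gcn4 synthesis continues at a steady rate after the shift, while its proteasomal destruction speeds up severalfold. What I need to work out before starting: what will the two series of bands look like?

With constant synthesis, Gcn4 approaches a level equal to its synthesis rate divided by its degradation rate constant. If destruction speeds up fourfold, the level heads towards one quarter of its starting value, at a pace set by the new half-life. As a rough illustration, a half-life falling from 20 to 5 minutes gives relative band intensities of 1, 0.44, 0.30 and 0.25 at the four time points. A shorter half-life would put nearly all the decline before the 10-minute sample.

One concern is whether MG-132 acts quickly and completely enough. Deleting PDR5 limits efflux, and 50 µM is a normal effective dose in such strains, but entry takes some minutes and inhibition is partial. In the example, blocking 75% of degradation would just hold Gcn4 at its starting level, while blocking 90% would let it roughly double or a little less by 40 minutes. Erasing the contrast would require the drug to be almost inactive, which is unlikely. A lag could cause an early dip.

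Another concern is that rescued Gcn4 may accumulate as phosphorylated or ubiquitinated forms, moving signal out of the main band. Deubiquitinating enzymes usually return much of a stalled substrate to its unconjugated form, so this should reduce the apparent rescue without abolishing it. Keeping the upper part of the blot will show any ladder. The drug-free culture should also receive 0.1% DMSO, although so little solvent is unlikely to matter.

Both series should therefore start with the same band. Without MG-132, it should fade over the first 10 to 20 minutes and level off severalfold lower, remaining present because synthesis continues. With MG-132, it should stay near its initial strength or grow, possibly with slower-migrating species above it, and be clearly stronger than the untreated band at 20 and 40 minutes. Coomassie staining should stay even, and the untagged lane should lack the band.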